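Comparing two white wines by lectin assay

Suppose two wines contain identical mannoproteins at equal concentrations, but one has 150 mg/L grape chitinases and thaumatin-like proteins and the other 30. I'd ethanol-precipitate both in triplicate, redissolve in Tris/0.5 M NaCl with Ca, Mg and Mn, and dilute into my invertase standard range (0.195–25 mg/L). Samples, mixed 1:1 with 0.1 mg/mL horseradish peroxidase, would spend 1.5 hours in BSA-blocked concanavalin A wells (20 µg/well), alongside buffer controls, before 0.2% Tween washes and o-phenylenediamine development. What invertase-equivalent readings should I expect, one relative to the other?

I'm looking at a competition assay: mannoproteins and the glycans on peroxidase compete for concanavalin A, so more mannoprotein means less colour. Ethanol will bring down the grape proteins too, so I need to ask whether the extra 120 mg/L can compete.

Grape chitinases and thaumatin-like proteins are essentially unglycosylated, so they offer the lectin almost nothing to bind. Even a trace of glycosylated material would compete poorly against heavily mannosylated, multivalent yeast proteins. Nonspecific sticking should also be slight after dilution, with high salt, BSA blocking and Tween washes.

Could the extra protein trap mannoproteins in a pellet that won't redissolve? It would have to remove a substantial share to separate the readings. Mannoproteins are very water-soluble and should return to solution even if some denatured grape protein stays behind, so I expect little difference in recovery.

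I would expect essentially equal invertase-equivalent readings, a ratio of about 1:1 within assay scatter, once corrected for dilution. The fivefold difference in grape protein should not show. The shared value need not equal the true mannoprotein mass, since invertase may compete with a different potency, but that factor is the same for both wines.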